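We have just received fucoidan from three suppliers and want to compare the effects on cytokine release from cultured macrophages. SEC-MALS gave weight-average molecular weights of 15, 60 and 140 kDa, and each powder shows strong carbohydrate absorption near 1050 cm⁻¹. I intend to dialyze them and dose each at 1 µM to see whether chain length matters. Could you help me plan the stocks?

Normally you would calculate stocks from those molecular weights, but powder with no detectable fucoidan can give both a plausible size and that infrared band. First test each lot as received. Look for sulfate absorption at 1210–1260 cm⁻¹, measure fucose per gram by acid hydrolysis and sugar chromatography, and estimate sulfates per sugar from elemental analysis as 2.25 × (%S/%C). Proceed when the results agree on substantial fucose and sulfate. Replace any lot lacking either, because dialysis cannot supply missing polymer. Meanwhile, record lot numbers and mass concentrations, marked "identity unverified."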